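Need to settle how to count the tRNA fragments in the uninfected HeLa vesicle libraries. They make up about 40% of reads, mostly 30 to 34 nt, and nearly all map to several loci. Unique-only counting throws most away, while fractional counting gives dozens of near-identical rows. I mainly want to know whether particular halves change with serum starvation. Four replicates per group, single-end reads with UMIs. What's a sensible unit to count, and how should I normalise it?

Count by tRNA family and fragment type, such as Gly-GCC 5′ half or Glu-CTC 5′ half. Reads this short usually can't identify a locus, but they can usually identify a family.

Align to nonredundant mature tRNAs from GtRNAdb, with CCA added and mitochondrial tRNAs included, allowing one mismatch and keeping all best hits. Count each molecule once if its hits fall within one anticodon family, and merge families that remain indistinguishable. Define halves as starting or ending within a few bases of a terminus and cut in the anticodon loop. Deduplicate by UMI plus insert sequence, checking that short UMIs aren't saturating for the dominant halves.

Give the counts to DESeq2 together with the miRNAs and other small RNAs, keeping features with at least ten counts in four samples. Use median-of-ratios size factors, and include preparation batch if paired. Avoid reads per million, because one abundant half rising would depress everything else. Repeat with tRNA fragments alone to see whether particular halves shift within that pool. Absolute changes in release need spike-ins and cell counts.

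Keep an exact-sequence table to check hits for shifted cleavage sites. Also, serum contains tRNA halves that are often identical to human ones, even after vesicle depletion, so check unconditioned medium before believing a decrease with starvation.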